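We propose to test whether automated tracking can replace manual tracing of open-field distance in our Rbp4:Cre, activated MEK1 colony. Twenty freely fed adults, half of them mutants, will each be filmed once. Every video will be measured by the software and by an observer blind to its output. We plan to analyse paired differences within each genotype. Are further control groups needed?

Observer bias is dealt with by the blinding.

I did pause over the driver, because a tool named for one cell population can affect others and misdirect the explanation. Rbp4:Cre acts in liver as well as layer V. These mutants have enlarged livers, can die under mild food restriction, and may move less for systemic reasons.

However, that misleads only if distance is used to infer something about the cortex. You are comparing two measurements of the same path. Whatever slows a mouse, software and observer see identical footage, and no food is withheld.

No further groups are needed. Proceed with the paired analysis, taking each mouse as one replicate, and report the mean difference and limits of agreement.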